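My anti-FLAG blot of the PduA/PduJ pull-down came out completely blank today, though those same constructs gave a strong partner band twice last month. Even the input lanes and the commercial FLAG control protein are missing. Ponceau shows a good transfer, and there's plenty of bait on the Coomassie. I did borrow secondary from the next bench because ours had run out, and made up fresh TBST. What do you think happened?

The borrowed secondary is my best bet, most likely because it's against the wrong species. The blank FLAG control and good Ponceau put the failure in detection, so this says nothing against your pull-down.

- Check the secondary's label first. The common M2 anti-FLAG is a mouse antibody and needs anti-mouse, but rabbit and rat versions exist. The conjugate must also match your detection, since a fluorescent or alkaline phosphatase secondary gives nothing with ordinary ECL.
- The HRP may be inactive. An old or badly stored aliquot can do this, as can azide in the antibody diluent, so use a working stock in fresh, azide-free buffer.
- The TBST could be wrong. It should be about 20 mM Tris, 150 mM NaCl and 0.05 to 0.1% Tween 20 at pH 7.5 or so. Check the pH, and remake it if in doubt.
- The ECL or primary may have failed. These are less likely if unchanged, unless the substrate is old or you've been reusing diluted primary.

If the label looks right, add 1 µL of secondary to about 100 µL of mixed ECL in the dark. A glow shows that both the HRP and substrate work. If there's none, try another HRP antibody to tell which is dead. If it glows, spot some primary and some FLAG control separately on nitrocellulose, block, and probe with your usual sequence of antibodies. Both spots blank points to the secondary or buffer, while only the primary spot lighting up points to the anti-FLAG incubation.

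Keep the membrane, because you probably don't need to repeat anything upstream. Wash it in good TBST, add the correct secondary at about 1:5,000 to 1:10,000 for an hour at room temperature, wash three times and develop. There's no need to strip it. If the primary or buffer was suspect, reblock and start from fresh anti-FLAG at about 1:1,000. Should it stay blank, rerun your leftover samples with reagents someone has used successfully this week.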